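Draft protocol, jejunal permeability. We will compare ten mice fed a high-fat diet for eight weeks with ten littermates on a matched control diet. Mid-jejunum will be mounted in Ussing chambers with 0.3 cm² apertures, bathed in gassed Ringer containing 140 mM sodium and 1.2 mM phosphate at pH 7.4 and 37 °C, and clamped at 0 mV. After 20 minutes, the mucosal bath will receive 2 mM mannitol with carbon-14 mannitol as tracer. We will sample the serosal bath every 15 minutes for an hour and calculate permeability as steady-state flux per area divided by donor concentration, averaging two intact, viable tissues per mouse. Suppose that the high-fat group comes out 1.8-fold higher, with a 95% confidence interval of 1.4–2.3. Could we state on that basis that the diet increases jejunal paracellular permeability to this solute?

The claim depends first on whether mannitol flux represents passage between cells. For a solute with a substantial carrier pathway, such as glucose or phosphate in sodium-containing Ringer, mucosal-to-serosal flux would mix two routes. Mannitol, however, is hydrophilic, poorly metabolized and has no appreciable carrier-mediated absorption in the jejunum, so the sodium and phosphate in this bath create no such ambiguity. It is also uncharged, and adding 2 mM to one side of a bath of typically about 300 mOsm/kg gives too small an osmotic gradient to make solvent drag a credible explanation.

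Damage could mimic a leaky epithelium, particularly at the edge of a small aperture. Yet the tissues are specified as intact and viable, both groups are mounted alike, and 80 minutes is a reasonable working period. Early samples could underestimate flux while tracer equilibrates, but the calculation uses the steady state. Diet could also alter villus surface and hence the amount of junction within the aperture. That would bear on why permeability rose, without undoing the increase per unit area of intestinal wall, and the proposed statement names no molecular mechanism.

Finally, averaging the two tissues makes the mouse the unit of analysis, while littermates and a matched diet support attributing the difference to the diet. The interval of 1.4 to 2.3 lies well clear of no effect.

Yes, the statement would be justified with high confidence: eight weeks of high-fat feeding increased mid-jejunal paracellular permeability to mannitol, measured ex vivo, by 1.8-fold (95% confidence interval 1.4 to 2.3).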